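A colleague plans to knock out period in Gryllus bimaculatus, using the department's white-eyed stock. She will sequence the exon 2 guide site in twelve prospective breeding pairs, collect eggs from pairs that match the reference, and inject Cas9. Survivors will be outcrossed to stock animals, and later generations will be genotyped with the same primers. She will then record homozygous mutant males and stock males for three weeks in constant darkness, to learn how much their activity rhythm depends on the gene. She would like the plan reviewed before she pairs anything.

Sequencing the guide site is the usual preparation, but it describes only the chromosomes that amplify. One white-eyed colony of this species carries a natural period null whose exons 2 and 3 do not amplify. Homozygotes look like failed reactions, and heterozygotes should give just the reference match she is selecting for. An edit opposite that deletion would look homozygous, and deletion homozygotes among her controls would shrink the knockout effect. Whether her stock has the allele is unsettled, so the plan needs these additions.

1. Amplify exons 1, 2 and 3 from every candidate, with an unlinked control amplicon and known wild-type DNA. If either control fails, redo the extraction or PCR.
2. If the controls work but exons 2 and 3 fail, cage that cricket separately. The known deletion retains exon 1. Confirm the loss with amplicons along the gene, and sequence head cDNA amplified between exons 1 and 16.
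3. Look for heterozygotes, which the first PCR misses. Run replicate quantitative PCR on leg DNA, measuring exon 2 against a single-copy autosomal reference. Calibrate with an uninjected cricket whose exon 2 sequence shows two alleles. The assay's accuracy here is not established, so she should validate it, including checking that other known two-copy animals give ratios near 1.
4. Keep candidates near 1 and repeat ambiguous results. Retest those near 0.5 or zero at exon 3 to exclude primer mismatch, and set aside confirmed cases. This identifies missing exon copies without explaining any abnormal rhythm.

Her sequencing suffices at the target for any uninjected animal showing two alleles there. It also suffices for an unedited animal with intact sequence and normal copy number already verified across the gene, in itself or in both parents. Mixed traces from injected survivors do not count, since mosaic editing can make several sequences from one chromosome.

If the deletion turns up, the first remedy to try is selective breeding. She should draw founders, mates and controls only from animals with two intact copies, then recheck copy number in their offspring and in every apparent homozygous mutant.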